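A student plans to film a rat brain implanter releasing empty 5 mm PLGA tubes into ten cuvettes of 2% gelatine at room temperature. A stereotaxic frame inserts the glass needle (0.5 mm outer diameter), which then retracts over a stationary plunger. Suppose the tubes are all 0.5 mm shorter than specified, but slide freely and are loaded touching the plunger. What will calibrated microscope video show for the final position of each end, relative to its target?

The thing to follow is which end of the tube has its position fixed by the instrument. Here it is the rear end, because it touches the plunger and the plunger stays still while the needle withdraws. With the plunger set for a 5 mm tube, a 4.5 mm tube sits with its rear in the usual place and its front recessed 0.5 mm inside the needle tip. Retraction simply uncovers it there.

One possible complication is that the tube slides forward into that spare 0.5 mm before release. It slides freely, but its weight is tiny, particularly when wet, compared with the capillary and contact forces in such a fine bore. Any gelatine entering the tip during insertion would also push it back against the plunger, as would friction from the retracting glass. Neither favours a forward shift.

The other is that the gel moves the tube after release. The needle does leave a short empty track below the tube, and 2% gelatine is soft enough to deform and recoil a little. However, properly set gel should close around the tube and hold it, and there is very little force driving it down the track. Recoil might add some scatter, but is unlikely to approach 0.5 mm with slow insertion and retraction.

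The video should therefore show the rear, upper end on its target and the front, deeper end about 0.5 mm short of its target, meaning too shallow, consistently across the ten cuvettes. The midpoint will be about 0.25 mm too shallow, with no systematic sideways error. The front end will emerge only after the first 0.5 mm of retraction, and the tube will measure 4.5 mm after release, so the student should record its starting length to avoid mistaking the shortfall for compression.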